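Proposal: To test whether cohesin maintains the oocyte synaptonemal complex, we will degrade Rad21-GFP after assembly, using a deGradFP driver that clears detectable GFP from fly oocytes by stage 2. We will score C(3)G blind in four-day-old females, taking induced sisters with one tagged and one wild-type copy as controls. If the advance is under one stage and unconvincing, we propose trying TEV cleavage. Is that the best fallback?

Review: Most readers would blame sluggish degradation, but the early clearance of GFP makes that unlikely.

My concern is that the controls are subjected to a milder form of the treatment. When the yardstick suffers the same injury, the measured difference contracts. Cell biologists encounter this when a "harmless" fluorescent protein kills fragile cells, so that a toxic protein normalised to it seems benign.

Your sisters assemble their complexes with tagged subunits and then lose them. This can produce roughly half the full phenotype even though one gene copy is ordinarily enough, conceivably because attachments need several intact cohesins. You might dismiss a real maintenance role, and cleavage would inherit the same problem.

Replace the baseline first. Use degrader-free siblings matched for Rad21 genotype, and list induced heterozygotes as a partial-loss group. Their phenotype is not consistent across laboratories, so measure it. Compare each group with its own uninduced control by Mann-Whitney test, using about 30 ovarioles apiece, and then repeat that design with TEV.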